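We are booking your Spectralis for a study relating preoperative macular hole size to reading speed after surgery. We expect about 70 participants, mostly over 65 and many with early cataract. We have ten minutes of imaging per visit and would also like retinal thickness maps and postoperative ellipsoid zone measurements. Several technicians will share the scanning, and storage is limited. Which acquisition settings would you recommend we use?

I'd use a radial scan for hole size, a dense central scan for the ellipsoid zone, and a wider volume for thickness. Holes are often oval and can point any way, so even dense horizontal lines tend to undersize them. Save these as presets and run them in this order, with eye tracking on:

1. Preoperatively, take a 24-line High Resolution radial scan, repeating it if decentered. Choose the meridian where the hole is widest and measure its narrowest gap, parallel to the RPE.
2. Take a 15° × 5° High Resolution volume with 49 lines (about 30 µm apart) and ART averaging of 9. This also backs up the radial scan if centering fails.
3. Add a 30° × 25° High Speed volume with 61 lines and ART 9, which covers the 6 mm ETDRS thickness grid.
4. Finish with horizontal and vertical High Resolution lines through the center at ART 25 to 30 for ellipsoid zone detail.

This should fit ten minutes for the study eye, but pilot it on a few patients and check the file sizes. If storage is tight, reduce the map to 31 lines. Averaging costs time but no extra space. Record the horizontal diameter too, for comparison with trials that used it.

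For cataract, dilate, use artificial tears, and aim for quality above 20 dB, raising ART to about 16 if needed. Do reading tests before dilation, and record lens status at every visit.

Have technicians center on the hole itself, since these patients often fixate eccentrically. A target for the other eye helps. Set the baseline as the follow-up reference. Enter keratometry before scanning, record axial length because it affects lateral scale, and keep E2E exports.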